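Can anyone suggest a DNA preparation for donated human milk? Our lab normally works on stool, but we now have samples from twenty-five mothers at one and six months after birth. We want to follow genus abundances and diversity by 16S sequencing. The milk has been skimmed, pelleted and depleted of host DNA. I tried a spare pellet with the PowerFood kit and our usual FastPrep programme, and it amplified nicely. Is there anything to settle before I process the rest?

Yes, test an enzyme digestion ahead of the beads. Human milk is often rich in Staphylococcus and Streptococcus, and in raw cow's milk these are under-recovered by beating alone relative to digestion plus beating. Shannon diversity drops too, while the PCR looks just as nice. Results from different labs are mixed and your material is different, so treat this as a starting recipe to validate.

1. Mix each pellet into 450 µL Solution MBL with 100 U mutanolysin and lysozyme. The intended lysozyme concentration is uncertain, so choose one, such as 25 µg/mL final, and document it.
2. Hold at 37 °C and 350 rpm for 30 minutes to weaken the walls.
3. Pipette in 10 µL of 12.5 mg/mL proteinase K and hold at 55 °C and 350 rpm. Again, 30 minutes is enough.
4. Give the lysate 10 minutes at 70 °C, then load it into a PowerBead tube.
5. Beat at the setting selected below, with a minute on ice midway if it is the hard one.
6. Carry on through the kit's column. Leave 35 µL PCR-grade water on the membrane for one minute at room temperature, then collect at 13,000 × g for one minute.
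7. Amplify with the lowest first-stage cycle number that works reliably for your weakest samples.

Do not assume that your stool programme is best because it is forceful. Put a whole-cell standard containing staphylococci, streptococci, Gram-negatives and Corynebacterium through this recipe, using either 4 m/s for 10 seconds or 6.5 m/s for six 30-second runs. Select the result nearest the stated composition. The mild option can shortchange Corynebacterium, so it needs testing just as much.

Before committing the donors' samples, extract replicate aliquots of one milk with and without digestion. Examine genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), with p as each taxon's fraction. Omit the enzymes only if the methods differ no more than their replicates do.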